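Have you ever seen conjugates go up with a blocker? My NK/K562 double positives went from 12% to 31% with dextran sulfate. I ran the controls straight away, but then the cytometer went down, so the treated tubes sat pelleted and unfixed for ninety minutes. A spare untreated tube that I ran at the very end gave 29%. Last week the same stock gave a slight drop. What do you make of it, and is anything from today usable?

Blockers can increase conjugates, but this looks like the ninety minutes in a pellet. Your untreated tube reached 29% without any dextran sulfate, almost the same as the treated 31%. Pelleted, unfixed NK cells and K562s keep forming contacts, so the delay is enough to explain the rise.

Today's 12% versus 31% comparison isn't usable as a treatment effect. The early controls still tell you the baseline, and the late control documents the drift. If the spare was also pelleted and handled identically, 29% versus 31% is your only fair comparison. It shows no obvious effect, but one tube after prolonged contact could easily hide modest inhibition, so it doesn't overturn last week's slight drop or implicate the stock.

Next time, fix every tube at the same interval after mixing. Preincubate with dextran sulfate for 15 to 20 minutes, combine the cells at your usual ratio, spin gently for a minute and incubate at 37°C for about ten minutes. Resuspend with an identical brief vortex and immediately add cold paraformaldehyde to 1% final. Resuspending first matters, because fixing a pellet can lock bystanders together. Alternate treated and control tubes during acquisition, with untreated tubes at both ends.

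As last week's effect was small, I'd try 10, 100 and 500 µg/mL in triplicate, with a five-minute time point too, since slower binding is easier to see before the plateau. Include a sample fixed immediately on mixing for background, and an EDTA or blocking anti-CD18 control to show that you can detect inhibition. If you can't fix, stagger the starts so each tube is read at the same age.

Only if the increase survives matched timing would I test dextran sulfate on each cell type alone and check for clumping under the microscope.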